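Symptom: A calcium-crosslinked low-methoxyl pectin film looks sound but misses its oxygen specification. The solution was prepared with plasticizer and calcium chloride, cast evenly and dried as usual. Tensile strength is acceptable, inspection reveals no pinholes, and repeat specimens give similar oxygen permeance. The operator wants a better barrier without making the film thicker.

Possible cause: Calcium chloride acidifies the casting solution. Calcium links chains through ionized carboxyl groups, whose fraction in pectin is roughly 1/(1 + 10^(3.5 − pH)). At pH 3.5, about half are unavailable. Adding more chloride will not correct this and may crack the film.

Remedy: Keep the moles of calcium constant and change the salt. Use 1.68 g of anhydrous calcium propionate for each gram of anhydrous chloride, or 1.27 g for each gram of dihydrate. Equimolar calcium acetate is the second choice. Add the dissolved salt gradually with vigorous mixing, stir for 30 minutes at 75 °C, and cool. An unfilled mixture should read about pH 4.4–5.0. It may be up to twice as viscous, so use a blade gap of about 1.2 mm if it will not pour.

Verification: This remedy has not worked equally well everywhere, and the pH explanation is unproven. Compare permeance multiplied by thickness for replicate new and chloride films at service humidity. Expect less improvement in mixtures already buffered near pH 5.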